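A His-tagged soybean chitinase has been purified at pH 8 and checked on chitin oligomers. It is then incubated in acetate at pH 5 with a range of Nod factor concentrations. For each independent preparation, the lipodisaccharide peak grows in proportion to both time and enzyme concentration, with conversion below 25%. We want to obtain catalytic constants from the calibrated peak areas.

Product comes from the complex ES, so v = kcat[ES]. At steady state, [ES] = [E][S]/(Km + [S]), where [E] is total enzyme. Substitution gives v = Vmax[S]/(Km + [S]), with Vmax = kcat[E].

This presumes enzyme that works on the substrate. Had it cleaved only chitin, we would first try extraction at pH 7.5, immediate glycerol and neutralisation, and a fresh assay at pH 7. Here, steady lipodisaccharide formation establishes activity directly. We therefore fit the existing rates and report Km and kcat = Vmax/[E] for pH 5.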